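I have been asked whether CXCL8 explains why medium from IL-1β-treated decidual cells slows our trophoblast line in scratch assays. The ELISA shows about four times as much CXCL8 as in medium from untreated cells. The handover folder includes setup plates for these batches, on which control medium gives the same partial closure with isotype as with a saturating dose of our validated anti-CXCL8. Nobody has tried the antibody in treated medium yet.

I will use the single saturating dose, alongside matched isotype, in both treated and control medium.

That would be a poor choice if these cells needed baseline CXCL8 to move and were slowed only by an excess. Full blockade would then take them from too much signal to too little, the scratch would stay open, and I could wrongly clear CXCL8. I would have to titrate in small steps to remove only the surplus. But that problem shows itself as slower closure in fully blocked control medium, and the setup plates show no such slowing. Those scratches were still partly open, so a finished closure was not hiding a difference. I have no reason to hunt for a narrow dose window.

I will include a serum positive control and calculate rescue from percentage closure as (treated with antibody − treated with isotype)/(control with isotype − treated with isotype). A value near one across independent batches would support CXCL8 as the mediator. A value near zero would mean that blocking it alone is not enough.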